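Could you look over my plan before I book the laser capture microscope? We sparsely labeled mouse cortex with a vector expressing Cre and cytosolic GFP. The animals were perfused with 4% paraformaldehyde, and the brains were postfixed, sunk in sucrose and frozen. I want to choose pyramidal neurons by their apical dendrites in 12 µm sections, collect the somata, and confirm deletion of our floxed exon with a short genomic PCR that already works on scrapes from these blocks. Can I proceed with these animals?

A hasty answer would have you inject a new cohort with a different reporter, wasting usable brains. Cytosolic GFP does disappear when unfixed frozen sections are thawed and air-dried, apparently because damaged membranes let it out. In such tissue, seeing dendrites calls for a multipass transmembrane fusion like eNpHR3.0-YFP, while somata alone may be preserved by embedding fresh and keeping sections frozen until fast dehydration.

Your brains, however, met paraformaldehyde before they were frozen. The GFP is already crosslinked in place, so go ahead as planned.

1. Mount and dehydrate the sections as your facility normally does, and use the first slide to set exposure and laser power.
2. At about 40×, select green somata that clearly connect to an apical dendrite, and capture them.
3. Collect unlabeled cells into another tube for comparison.
4. Extract DNA with your fixed-tissue procedure, including proteinase K digestion and crosslink reversal, and run the established PCR with a no-template control.

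A faint undeleted band could come from overlapping neighbors, so it need not mean that recombination failed.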